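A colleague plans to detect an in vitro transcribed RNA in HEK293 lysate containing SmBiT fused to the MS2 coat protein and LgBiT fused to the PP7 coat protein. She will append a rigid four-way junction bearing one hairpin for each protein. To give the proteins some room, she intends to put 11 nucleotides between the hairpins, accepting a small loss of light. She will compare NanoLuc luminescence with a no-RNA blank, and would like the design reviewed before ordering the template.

The spacer should change before she orders. In this rigid junction in lysate, 11 nucleotides abolishes the signal. Her expectation of a small loss assumes that light fades steadily with distance, but 3 nucleotides is bright and 21 restores part of what is lost at 11. An unfavorable rotation of the enzyme halves is the likely reason, with misfolding still a possibility. Longer flexible protein linkers add little.

She should use M-3-P, the 69-nucleotide tag with MS2 first, a 3-nucleotide spacer and then PP7. The order matters, since the reversed tag is dark. Her protein fusions are already correct. She should titrate the RNA, as excess lowers the signal, and add a binding-defective tag beside her blank.

If she has a firm need for another spacer, she should compare it with 3, 5, 7, 11 and 21 nucleotides at matched RNA amounts, add a flexible-tag control and choose by brightness. Nothing in this plan calls for that, so my recommendation is to order M-3-P.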